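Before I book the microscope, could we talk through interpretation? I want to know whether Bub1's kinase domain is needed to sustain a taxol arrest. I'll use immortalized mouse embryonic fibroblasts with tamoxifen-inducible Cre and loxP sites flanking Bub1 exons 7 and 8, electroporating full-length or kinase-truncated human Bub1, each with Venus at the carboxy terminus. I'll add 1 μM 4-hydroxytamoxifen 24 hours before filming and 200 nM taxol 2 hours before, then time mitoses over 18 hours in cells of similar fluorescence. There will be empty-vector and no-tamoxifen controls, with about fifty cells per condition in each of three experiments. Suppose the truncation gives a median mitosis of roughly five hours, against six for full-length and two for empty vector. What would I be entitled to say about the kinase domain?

I'd start with the size of the rescue. Full-length Bub1 adds four hours to the empty-vector baseline and the truncation adds three, so the truncation recovers roughly three quarters of the effect.

Could the species difference or Venus be disabling the constructs? That would matter if both failed, but tagged human Bub1 triples the mitotic duration here, and the truncation does nearly as well. The no-tamoxifen cells will show how complete that rescue is. A tag effect might contribute to the one-hour gap, but it can hardly explain a three-hour gain.

Next I wonder whether 24 hours is enough to clear endogenous Bub1, since a small remainder can support the checkpoint. Recombination takes hours, and Bub1 is degraded after mitosis, so about one cell cycle should remove much of it, with filming extending to 42 hours. Any remainder is also present in the empty-vector cells, which manage only two hours. To mislead me, a trace too small to sustain arrest would have to supply all the necessary kinase activity to the truncation. That seems unlikely, particularly as Bub1's main checkpoint contribution is scaffolding through regions outside the kinase domain. Similar durations early and late in the film would be reassuring.

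Finally, five or six hours fits comfortably within an 18-hour film, provided I score cells entering in roughly the first ten hours and retain unfinished arrests as censored observations. The two-hour baseline leaves ample range to see a defect.

So I'd say you are entitled to conclude that Bub1's kinase domain is not required to sustain a substantial arrest in 200 nM taxol in these fibroblasts, at the expression levels tested. Five hours against six leaves room for a modest contribution if it repeats across experiments, although attributing that to catalysis would need a kinase-dead point mutant.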